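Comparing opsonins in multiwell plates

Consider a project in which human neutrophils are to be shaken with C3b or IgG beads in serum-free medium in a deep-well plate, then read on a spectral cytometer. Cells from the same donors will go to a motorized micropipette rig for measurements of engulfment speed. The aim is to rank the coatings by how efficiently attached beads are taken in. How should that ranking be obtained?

The ranking must come from the suspended cells. Pipette mechanics can be alike for both coatings even when a greater proportion of bound C3b beads remains external in suspension. Counting positive cells also fails, because one ingested bead suffices to make a cell positive.

Match the opsonin densities and label the beads with an Atto647 oligonucleotide. After uptake, divide each well on ice, adding buffer to one portion and complementary quencher, at 1 µM final, to the other. Wait ten minutes, fix and acquire. For each donor, rank the coatings by the fraction of background-subtracted mean cell fluorescence that survives quenching.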